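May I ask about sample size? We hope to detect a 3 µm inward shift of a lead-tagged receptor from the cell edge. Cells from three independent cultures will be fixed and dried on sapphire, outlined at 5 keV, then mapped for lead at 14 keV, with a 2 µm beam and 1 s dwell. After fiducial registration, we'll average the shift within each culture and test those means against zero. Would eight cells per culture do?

A reviewer's first question would be whether you're counting cells as independent replicates, but your culture means avoid that. My question concerns taking a difference between two readings always made in the same sequence. Anything the first reading does to the specimen enters every difference with the same sign, and more replicates merely estimate that artefact more precisely.

In your design, the outline scan could supply the very shift you're seeking. Fixed, dried cells can contract at 5 keV, probably owing to dose, carrying surface receptor inward from the edge you've just recorded. Registration leaves that deformation untouched, so you could get a significant result with no receptor trafficking at all. The effect hasn't been consistent across labs, and you'll need to check it on your own instrument.

Before settling on eight, change the sequence and run a pilot. Complete the 14 keV lead maps first, saving full spectra, and do the 5 keV outlines last, at the lowest dwell that defines an edge. Use spare cells for tuning, and map one twice to look for contraction. Photograph the pilot cells before and after as well, since shrinkage during the last scan could now hide a real shift. If an outline and the first scan's zinc edge differ by more than about 2 µm, lower the dose or measure from zinc. Then calculate your sample size from the scatter in those label-first measurements.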